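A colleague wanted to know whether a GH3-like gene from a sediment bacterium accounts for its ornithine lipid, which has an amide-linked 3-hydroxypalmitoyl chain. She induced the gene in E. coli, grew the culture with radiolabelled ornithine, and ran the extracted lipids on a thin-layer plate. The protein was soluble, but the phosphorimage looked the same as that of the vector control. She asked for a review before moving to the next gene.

The gene should stay on her list. Enzymes of this kind can be active yet make nothing detectable in growing E. coli, and a sensitive label does not remove that risk. A shortage of free fatty acid is a plausible cause, although it is unproven. Adding fatty acid to the medium may fail too, since the cells turn it into acyl-CoA on entry. She should break the cells and supply the substrates directly.

She needs crude extracts of both strains at about 1.5 mg/mL protein. For each tube, she should dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. Palmitate and 3-hydroxypalmitate get separate tubes. Palmitate matters because the acid that matches the native lipid can give a spot faint enough to overlook.

Each 200 µL reaction should contain the dispersed acid, 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 35 µM radiolabelled ornithine. After 30–60 minutes at 30°C, she should add 500 µL methanol and 250 µL chloroform, finish a Bligh–Dyer extraction and run the plate.

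A convincing spot is missing from the vector lane and fades sharply without ATP, magnesium or fatty acid. To identify it, she can pool several unlabelled reactions for LC-MS, trying 1 mM ornithine as an untested starting level. N-palmitoyl ornithine gives [M−H]⁻ 369.312. Hydroxy acid tubes may also contain diacylated lipid, apparently through host activity.

These conditions rest on a single enzyme, so she should vary the chain length and amino acid herself. She can then combine the hydroxy acid reaction with lysate containing a candidate O-acyltransferase, expecting mostly mature lipid if the pair is right. Deleting the gene in the sediment bacterium, if feasible, would confirm its role.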